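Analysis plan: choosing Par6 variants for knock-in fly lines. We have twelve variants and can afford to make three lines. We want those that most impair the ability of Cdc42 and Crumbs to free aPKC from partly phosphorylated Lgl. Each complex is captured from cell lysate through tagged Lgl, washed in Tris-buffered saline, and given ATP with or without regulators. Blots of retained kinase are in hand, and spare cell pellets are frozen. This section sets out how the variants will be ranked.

The ranking will use new reactions on complexes preloaded with ADP and Mg²⁺. A kinase that has just transferred a phosphate holds ADP, whose departure may be the step the regulators control. Our washes can empty the pocket, letting ATP bypass that step. On the existing blots, even wild type could therefore look unresponsive, hiding the defects we want to rank.

1. We will exchange washed beads into 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂. Half will receive 10 µM ADP and half no nucleotide.
2. We will lengthen loading until ATP-only release stops falling. No nucleotide-free wash will follow.
3. Reactions will receive buffer, 100 µM ATP, regulators, or ATP plus regulators. The regulator mix is 1.4 µM constitutively active Cdc42, 100 µM GTPγS and 100 µM Crumbs C-terminal peptide. Each regulator will also be tested separately, and AMP-PNP will replace ATP to test whether binding suffices. Because ADP competes with ATP, their ratio will be identical in all preloaded tubes.
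4. We will sample from zero to 15 minutes at 16 °C, normalizing retained aPKC to bead-bound Lgl and to time zero.
5. We will fit F(t) = P + (1 − P)exp(−kt), where k is the release rate constant and P is the resistant fraction. For unloaded beads given ATP alone, 1 − P roughly estimates the empty fraction.
6. We will rank variants by the extra release that regulators produce over ATP alone in preloaded samples, choosing the three with the smallest gain. Variants that still fall apart with ATP alone will be classed separately, since their small gain has a different meaning.

If preloading changes nothing for wild type, we will investigate missing partners, membranes or phosphatases before ordering lines. The assay only infers nucleotide occupancy, so calling any variant defective in exchange will require measuring ADP dissociation directly.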